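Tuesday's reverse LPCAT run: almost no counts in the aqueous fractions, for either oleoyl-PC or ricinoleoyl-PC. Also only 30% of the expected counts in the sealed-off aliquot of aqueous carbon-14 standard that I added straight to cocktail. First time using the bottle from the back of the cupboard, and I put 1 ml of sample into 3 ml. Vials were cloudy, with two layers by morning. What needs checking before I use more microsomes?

Check the cocktail first. Cloudiness, two layers and a low standard mean that the counting failed, so Tuesday's run cannot yet tell you much about the enzyme. Keep the vials, as they may be recoverable.

1. Read the label on the bottle. It may be a cocktail for organic samples only, which would leave acyl-CoA in the water, out of contact with the scintillant. If so, switch to one made for aqueous samples, such as Ultima Gold XR. Replace it too if it is long expired.

2. Check the loading. Even a suitable cocktail can separate at 1 ml in 3 ml, especially with salts present. Try 1 ml of unlabelled aqueous phase from a mock extraction in 10 ml, or 0.3 ml in 4 ml for small vials. It should stay clear and in one phase overnight.

3. Count equal amounts of standard in fresh cocktail alone, in fresh cocktail with mock aqueous phase, and in the old cocktail. Expect roughly 90% efficiency in the first and somewhat less in the second. If only the old cocktail is poor, retire it. If the mock phase causes a large drop, use less and remove any chloroform, which quenches strongly. If all three are low, check the carbon-14 window with the counter's sealed standard, then your standard's dilution.

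To rescue Tuesday's samples, transfer both layers of each into a 20 ml vial, rinse the old vial with fresh aqueous-compatible cocktail, and make up to about 15 ml. Shake until clear, leave for an hour in the dark, and recount with quench correction. Treat the standard the same way to see whether the rescue worked.

If the standard recovers but the oleoyl-PC samples remain at background, there is a second problem. Run the organic phases on TLC to see whether the label stayed in PC or became free fatty acid, and take labelled acyl-CoA through a mock extraction to check its recovery before using more microsomes. Include the precipitated BSA, which can carry most of it.

If these are yeast microsomes, the ricinoleoyl samples may stay low even when everything works, because yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA despite BSA. Keep the organic phases, and measure transfer for both substrates as acyl-CoA plus free acid, minus the vector control.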